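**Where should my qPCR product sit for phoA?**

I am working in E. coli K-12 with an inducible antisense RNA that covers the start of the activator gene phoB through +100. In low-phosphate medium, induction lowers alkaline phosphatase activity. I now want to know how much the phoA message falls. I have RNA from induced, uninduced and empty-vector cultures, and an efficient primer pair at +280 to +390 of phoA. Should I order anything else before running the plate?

Your antisense pairs with phoB RNA, whereas you are measuring phoA, which is transcribed separately. That makes your existing primers appropriate.

Position becomes a concern when you assay the very message that the antisense binds. The paired site can be lost while downstream RNA lingers, giving a false negative. The remedy there is an amplicon with one primer inside the targeted region and one outside. The phoA message has no such site to straddle. Having less activator simply means that fewer phoA transcripts are started, which an ordinary internal amplicon will detect.

Go ahead with the standard procedure:

1. Use samples matched for growth stage and time in low phosphate, with at least three independent cultures per condition if possible.
2. Treat the RNA with DNase and reverse-transcribe equal amounts with random primers.
3. Run your phoA pair alongside a reference gene that stays stable under these conditions and amplifies with similar efficiency. Include controls without template and without reverse transcriptase.
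4. Subtract the reference Ct from the phoA Ct for each sample to obtain ΔCt.
5. Subtract uninduced ΔCt from induced ΔCt to obtain ΔΔCt, and calculate 2^(−ΔΔCt). For example, a shift of two cycles would mean that a quarter remains.
6. Repeat the calculation for empty-vector cells with and without inducer, to confirm that the inducer alone does not alter phoA.

Report the result as the change in phoA expression after antisense induction. It does not give the percentage knockdown of phoB, since a regulated gene need not follow its activator proportionally.

If you later measure phoB itself, bear in mind that findings on local loss are mixed, and E. coli may degrade the entire message. You could check by comparing a straddling amplicon with a downstream one on that gene. For your present question, no new phoA primers are needed.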